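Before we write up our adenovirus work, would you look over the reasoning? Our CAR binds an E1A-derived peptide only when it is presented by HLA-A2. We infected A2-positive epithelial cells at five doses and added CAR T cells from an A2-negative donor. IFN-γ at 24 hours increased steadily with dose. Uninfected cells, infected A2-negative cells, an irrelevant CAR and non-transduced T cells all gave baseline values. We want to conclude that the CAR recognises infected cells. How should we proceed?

Your conclusion is sound, and you can analyse the experiment as it stands. A rising cytokine curve becomes ambiguous when the CAR's antigen is also exposed on virus particles, because free virions may then stimulate the T cells directly. Your receptor needs a peptide held in HLA-A2. Adenovirus has no envelope and carries no HLA, so its particles cannot display that complex. Wells containing only virions and T cells are unnecessary here.

Plot IFN-γ against infection dose, showing each independent experiment and placing all four controls on the same axes. Check that the readings fall within the standard curve, and rerun any that exceed it at a greater dilution. Compare the specific and irrelevant CARs across doses, treating independent experiments as the replicates. Give the infected A2-negative targets a prominent place, since they support the expected HLA restriction.

You can then report dose-dependent, HLA-A2-restricted recognition of infected cells. If you also wish to say that those cells are killed, add a lysis assay, because cytokine secretion does not measure target death.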